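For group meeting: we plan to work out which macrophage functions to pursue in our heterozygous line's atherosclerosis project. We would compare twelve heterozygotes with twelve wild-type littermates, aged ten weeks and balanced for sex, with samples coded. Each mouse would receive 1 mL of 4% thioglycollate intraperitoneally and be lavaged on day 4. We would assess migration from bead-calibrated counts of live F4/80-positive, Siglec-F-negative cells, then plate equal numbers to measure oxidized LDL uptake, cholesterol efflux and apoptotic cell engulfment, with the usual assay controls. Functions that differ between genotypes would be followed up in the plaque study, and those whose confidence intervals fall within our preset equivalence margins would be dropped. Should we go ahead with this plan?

Littermates, balanced sexes and coded samples take care of most background and handling effects. Eosinophils could inflate an F4/80 count, but our Siglec-F gate excludes them. Twelve mice per group may be too few for a modest heterozygous effect, yet that should give us wide intervals, which our equivalence rule would not mistake for a negative result.

What troubles us more is what the cells have been through before we plate them. They will have spent four days in an inflamed cavity, ingesting broth components and dying neutrophils. If the gene alters recruitment or resolution, the heterozygous cells could be newer arrivals, include a different share of resident macrophages, or carry a different load of engulfed material. Plating equal numbers corrects none of this. That history bears directly on our readouts, since digesting dead cells loads macrophages with cholesterol and induces efflux transporters and engulfment receptors. We could see three apparent defects that all follow from one change in the peritonitis, or miss a real defect because strong stimulation has compensated for it. We cannot say how likely either is, but our assay controls would reveal neither, and a function we drop is unlikely to be revisited.

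The day 4 count has a related weakness. It reflects monocyte supply, entry, survival and departure together, so equal counts would not establish that migration is normal. More time points would help, but would need more mice, whereas these animals already carry marrow from which we could grow macrophages under identical conditions.

So we should go ahead, but also grow bone marrow-derived macrophages from the same mice and run the three assays on them, plus transwell chemotaxis, treating the lavage count as accumulation. We would drop a function only when both preparations fall within our margins, and give priority in the plaque study to differences that appear in both.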